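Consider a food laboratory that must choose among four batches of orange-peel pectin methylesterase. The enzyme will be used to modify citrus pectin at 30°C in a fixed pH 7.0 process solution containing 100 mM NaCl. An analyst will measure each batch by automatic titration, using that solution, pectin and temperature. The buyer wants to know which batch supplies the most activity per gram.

Titration data arise because each methyl ester that the enzyme hydrolyses leaves an acid group on the pectin. The instrument adds base to hold the pH steady, and the rate of addition gives the reaction rate under the conditions in the vessel.

Salt stimulates plant pectin methylesterase in vitro, which complicates matters when an assay stands in for a different environment. Extracts of salt-treated and untreated seedlings, for example, can perform equally in a common assay without showing that their walls are alike. Here the vessel reproduces the conditions of use. Any stimulation by the process salt is part of the performance being purchased, so one assay condition is enough.

Dissolve a weighed amount of each batch, run replicate titrations and take the initial linear slopes. Subtract the slope of a boiled-enzyme blank. Multiply the corrected volume of base per minute by its concentration, then divide by the mass of preparation in the vessel. Rank the batches on this activity per gram and select the highest.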